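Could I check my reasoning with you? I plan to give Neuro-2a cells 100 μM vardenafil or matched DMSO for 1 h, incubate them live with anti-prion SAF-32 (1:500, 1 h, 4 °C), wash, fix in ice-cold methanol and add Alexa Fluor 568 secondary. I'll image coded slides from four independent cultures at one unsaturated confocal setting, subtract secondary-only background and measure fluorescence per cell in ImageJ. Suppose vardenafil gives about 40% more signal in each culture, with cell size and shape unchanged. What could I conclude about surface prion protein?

The obvious reading is that vardenafil increases surface prion protein. Could antibody access, fixation or imaging produce that difference instead? The antibody binds intact cells at 4 °C, when endocytosis is largely stopped, and you wash before fixing, so methanol cannot expose the internal pool to free primary. Both groups share the same processing, size and shape are unchanged, and coded slides at one unsaturated setting leave little room for a 40% bias in four cultures.

So the reading holds. One hour of 100 μM vardenafil raises surface prion protein bearing the SAF-32 octarepeat epitope by about 40%. Whether that reflects more delivery, less internalisation or less cleavage remains open.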